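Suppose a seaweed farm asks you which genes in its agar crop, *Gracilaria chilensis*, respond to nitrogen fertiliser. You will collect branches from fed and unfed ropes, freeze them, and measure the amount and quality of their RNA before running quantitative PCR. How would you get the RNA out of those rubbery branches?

Many of you will suggest CTAB and lithium chloride, thinking of all that polysaccharide. Yet two other agar producers, *Gelidium vagum* and *Gracilariopsis longissima*, give severalfold more RNA, with less degradation, through phenol-free guanidine lysis and a silica column. We cannot yet say why, or promise the same for this crop. So extract portions of one frozen powder both ways, apply DNase, and check quantity and integrity. For kelps and wracks you would begin with CTAB, and for other seaweeds you would compare without a favourite. For this farm, make guanidine your first choice.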